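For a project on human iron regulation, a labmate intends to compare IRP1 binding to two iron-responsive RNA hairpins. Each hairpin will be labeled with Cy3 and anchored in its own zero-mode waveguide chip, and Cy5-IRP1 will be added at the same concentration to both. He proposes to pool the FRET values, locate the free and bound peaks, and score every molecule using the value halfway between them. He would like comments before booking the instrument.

The plan needs one addition: he should view the two channels separately before pooling anything. In waveguide measurements of E. coli S15, the acceptor in some traces rises and meanders with no fall in the donor. FRET is inflated, and a shared cutoff can label those stretches bound. If IRP1 does this too, an apparent difference between hairpins could reflect stray light on one chip.

For such traces, binding calls should depend on the donor falling. He can compute M(t) = A(t) × [D(t) − D0]², where A and D are acceptor and donor intensities and D0 is the median of the upper donor plateau. Donor blinks and bleaching must go first, since they also enlarge the squared term. Each trace then gets a single threshold above its noise. A reasonable first try is one eighth to one quarter of bound M, measured where stray signal is lowest.

The score is known to be usable for S15, but it isn't validated for IRP1 or proven more accurate than manual scoring. I recommend keeping his cutoff where the states are distinct and the baseline stays clearly beneath it. Elsewhere, he should use M and verify opposing steps at both ends of each event.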